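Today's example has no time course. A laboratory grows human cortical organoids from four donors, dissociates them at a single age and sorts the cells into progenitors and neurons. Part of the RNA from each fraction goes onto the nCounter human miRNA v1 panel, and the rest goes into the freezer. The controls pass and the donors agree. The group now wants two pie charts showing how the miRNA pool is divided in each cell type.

Every slice of a pie depends on the total, so one uncounted species makes all the slices wrong. If its true share is f, the others swell by 1/(1 − f). Miss half the pool and they double. Neurons should be rich in miR-124, yet this kit can fail to detect it, and agreement among donors won't warn you.

So list what biology predicts, look those names up in the unfiltered counts, and thaw the RNA for qRT-PCR of any near background. Include at least two anchors, miRNAs that both platforms measure well. Confirm that their neuron-to-progenitor fold changes agree, using positive-control-normalized counts and ΔΔCq against 5S rRNA.

For each donor's fraction, estimate the missing count as anchor counts × 2^(anchor Cq − target Cq). Average across anchors, replace the failed reading and redraw both pies from the new totals, marking that slice as qPCR-derived.

Show the spread between anchors and check the ranking with each alone. Exact percentages need synthetic standards. Evidence for this gap is limited, but you can test it by running synthetic miR-124 on the panel.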